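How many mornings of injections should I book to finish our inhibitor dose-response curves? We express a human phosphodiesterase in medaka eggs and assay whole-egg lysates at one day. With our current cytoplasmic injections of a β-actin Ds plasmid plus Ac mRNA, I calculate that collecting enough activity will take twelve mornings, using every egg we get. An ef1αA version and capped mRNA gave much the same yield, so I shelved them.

You may need only about four mornings if you retrieve the ef1αA plasmid and inject it into the yolk. Whole-egg lysates capture enzyme made outside the embryo, and of your three constructs, only ef1αA benefits much from that site. Expect around 3.5 times the activity, or threefold after extra deaths.

Deliver 2–4 nL at the one-cell stage, using 10 ng/µL plasmid and 100 ng/µL Ac mRNA. This gain is unconfirmed for your enzyme, so compare both sites first, then divide twelve by your measured gain per injected egg.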